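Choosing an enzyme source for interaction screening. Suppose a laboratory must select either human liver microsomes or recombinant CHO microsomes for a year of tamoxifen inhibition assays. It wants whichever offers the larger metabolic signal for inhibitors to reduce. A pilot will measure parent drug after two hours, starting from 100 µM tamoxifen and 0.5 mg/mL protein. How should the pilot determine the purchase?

A hasty ranking could select liver microsomes for a signal that is not metabolism at all. Without NADPH they lose around half the dose, whereas CHO microsomes lose far less, even in glass. A shared CHO control credits that gap to liver enzymes. A shared liver control conceals real CHO activity.

The pilot should therefore incubate each source with and without NADPH, beside a microsome-free blank. This design is in practical use, although its advantage over sharing has not been measured directly. For each source:

Depletion (%) = 100 × (parent without NADPH − parent with NADPH) / parent added.

Report measured concentrations with nominal ones, and treat differences within replicate scatter as unresolved. Where background loss or scatter rivals depletion, quantify metabolites against authentic standards and subtract those in the matching control. These totals are lower bounds, and product recovery must be checked in both sources before they are compared.

An unchecked, borrowed control cannot support even a tentative ranking by depletion. Buy the source with the larger resolved signal against its own control.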